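A hasty reader takes all the returning glow of a refolding fluorescent protein for folding. Yet the slowest part probably comes from immature molecules finishing their light-emitting group, and calling it folding makes folding seem too slow.

Similarly, psychologists find that remembered dot positions drift toward certain regions of a picture. A fit with a preset number of attracting points can merge neighbouring regions and misplace them. Both analyses settle the number of components beforehand, and bend those components to cover the rest.

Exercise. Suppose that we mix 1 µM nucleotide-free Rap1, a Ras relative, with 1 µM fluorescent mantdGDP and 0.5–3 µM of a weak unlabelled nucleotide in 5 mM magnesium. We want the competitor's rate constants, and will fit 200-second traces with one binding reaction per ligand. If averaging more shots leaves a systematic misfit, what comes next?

Solution. Here too the count is imposed, and averaging cannot supply a missing component. Our two reactions are the preset points. Replacement of competitor by probe, like folding, must explain everything slow. If some Rap1 is initially unable to bind, the competitor should appear to capture more protein, and bind faster, than it does.

KRas can show a slow phase with probe alone, consistent with 20–30% slowly leaving a non-binding state. Whether Rap1 does so needs checking. Record the same preparation for 200 seconds without competitor, and fit one-step binding by numerical integration. Counting exponentials won't work here, because equimolar binding already has a long tail. If the signal rises beyond that tail, add a reversible non-binding state, start it at equilibrium, and fit its share and rates to the control and competition traces together.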